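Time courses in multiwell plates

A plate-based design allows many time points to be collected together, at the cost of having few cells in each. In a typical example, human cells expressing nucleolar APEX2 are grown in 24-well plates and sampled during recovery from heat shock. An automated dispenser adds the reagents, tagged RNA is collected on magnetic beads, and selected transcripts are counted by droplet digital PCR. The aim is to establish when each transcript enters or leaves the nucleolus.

Digital PCR can count only the molecules that reach it, so precision in small wells depends heavily on labeling yield. Programming the dispenser with the conventional 0.5 mM probe, a dose inherited from proteomics, leaves counts needlessly low. Set it to deliver biotin-aniline to a final 5 mM. The two common probes are not interchangeable at this strength. Biotin-aniline retains its spatial selectivity, whereas biotin-phenol picks up distant RNA that could be mistaken for nucleolar residents.

The program should allow 30 minutes of loading at 37°C before a 10-second pulse of 1 mM hydrogen peroxide. Three exchanges of quencher follow (10 mM ascorbate, 10 mM azide, 5 mM Trolox). RNA is then isolated without delay, treated with DNase and bound to streptavidin.

The dose rests on limited experience in one cell line, so devote a first plate to both 0.5 and 5 mM. Calculate recovery as captured copies divided by input copies, scaling each for the fraction assayed. The higher dose passes if a known nucleolar RNA is recovered more efficiently and keeps its advantage over a mitochondrially encoded transcript.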